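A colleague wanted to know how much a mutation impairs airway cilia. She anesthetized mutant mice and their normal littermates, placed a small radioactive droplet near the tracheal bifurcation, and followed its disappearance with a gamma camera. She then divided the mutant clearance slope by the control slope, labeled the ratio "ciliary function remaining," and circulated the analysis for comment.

That ratio could make total ciliary failure look mild. Exhalation can sustain roughly 80% of normal clearance with immotile cilia, and it cannot be subtracted because it adds little when cilia work. She should repeat both groups, depositing tracer and imaging immediately after euthanasia, with bodies horizontal at 37°C, then report 100 × mutant initial slope/control initial slope. Findings vary between laboratories, so she should verify that controls keep most of their live clearance after death while mice with known immotile cilia clear almost nothing.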